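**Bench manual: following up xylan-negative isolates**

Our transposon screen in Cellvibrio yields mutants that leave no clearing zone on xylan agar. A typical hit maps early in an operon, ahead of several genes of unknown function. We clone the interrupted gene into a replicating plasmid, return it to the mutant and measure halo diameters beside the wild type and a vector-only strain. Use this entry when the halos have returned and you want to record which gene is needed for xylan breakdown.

1. Save cells from the cultures assayed, including the original mutant. Your conclusions must describe the cells that produced each halo.
2. Immunoblot all strains for a downstream protein, or use RT-qPCR. Never skip this step. The cloned gene lets the plasmid recombine with the chromosome, which may restore expression that the transposon blocked. The vector-only strain cannot reveal this, and every independent clone may behave alike.
3. Amplify the rescued locus with primers outside the cloned region, then run vector-to-chromosome junction PCR. These detect repair and integration, respectively. Drug resistance survives integration, so plating is no substitute. Recombination has been inferred from limited evidence, and these reactions test whether it happened here.
4. Record the gene as sufficient for rescue if halos return without downstream expression. When both return, record the operon, because any of the restored genes could be responsible.
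5. Follow an operon-level result with an unmarked in-frame deletion, complemented at a distant site with minimal shared sequence. Confirm downstream expression again to show that the genes have been separated.

These checks are largely unnecessary for lone genes, final genes or insertions known to spare downstream expression.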